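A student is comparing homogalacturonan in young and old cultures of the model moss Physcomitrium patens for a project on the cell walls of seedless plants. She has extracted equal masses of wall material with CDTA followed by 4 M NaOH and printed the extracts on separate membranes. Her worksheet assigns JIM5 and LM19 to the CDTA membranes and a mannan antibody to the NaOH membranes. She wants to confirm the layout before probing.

The layout is suitable. Pectin antibodies must go on the alkali extract when the walls hold on to their pectin through the CDTA step, as spikemoss walls do. There, NaOH releases most of the extractable homogalacturonan signal, and JIM5 still detects it even though alkali removes esters. Spikemosses, however, are vascular plants. Physcomitrium is a true moss whose pectin is known to come out more readily in CDTA. The student should therefore probe the CDTA membranes with JIM5 and LM19 as planned, subtract background, and compare unsaturated spots representing equal starting wall mass.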